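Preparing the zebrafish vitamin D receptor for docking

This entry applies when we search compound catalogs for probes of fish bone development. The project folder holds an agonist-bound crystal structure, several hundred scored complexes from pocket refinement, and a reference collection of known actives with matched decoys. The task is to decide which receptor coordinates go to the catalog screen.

These complexes arise as the pocket molds around different placements of one ligand, which is removed before screening.

1. Shortlist about 25 by docking and protein-quality scores, ignoring crystal resemblance. Flipped poses can screen best, and faithful ones can disappoint.
2. Cluster their interaction fingerprints by Jaccard distance, starting at 0.6, to expose different contact patterns.
3. Keep every cluster's top scorer, singletons included, because appearance cannot identify the winner.
4. Benchmark these and the crystal for early recovery of actives. Confirm the winner on withheld actives, since the supporting evidence covers only GPCRs.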